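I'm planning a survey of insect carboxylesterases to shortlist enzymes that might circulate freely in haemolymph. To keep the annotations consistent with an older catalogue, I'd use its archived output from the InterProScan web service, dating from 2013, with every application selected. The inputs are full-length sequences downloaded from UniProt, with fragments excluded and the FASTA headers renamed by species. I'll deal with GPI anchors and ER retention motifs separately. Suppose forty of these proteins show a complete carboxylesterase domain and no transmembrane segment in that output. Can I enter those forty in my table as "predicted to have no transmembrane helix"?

To write "predicted to have no transmembrane helix", I need a predictor to have examined each sequence and found nothing. As I remember it, the 2013 service offered TMHMM, so selecting every application should have requested it. Excluding fragments removes most of the danger of a missing terminal anchor. A signal peptide mistaken for a helix would cost me a candidate without putting a false one among the forty, and GPI anchors and ER retention are being handled separately.

Taking the sequences straight from UniProt has another consequence, though. InterProScan saves time by recognising known sequences and returning precalculated matches. Recognition uses a checksum of the residues, so renaming the headers would not have forced a fresh calculation. Most of my proteins could have taken that route, and selecting every application is a different setting from disabling the lookup.

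That is harmless if the stored results included transmembrane predictions, or if the service calculated them separately. My recollection is that the older stored matches covered the member database signatures but omitted TMHMM and SignalP. I am unsure whether the service filled that gap, particularly as 2013 was around the change from version 4 to version 5. If it did not, a membrane-anchored esterase would come back with a complete domain and no transmembrane segment, exactly like a soluble one. Helices reported elsewhere in the catalogue would not fully reassure me, since those sequences might have missed the lookup and been analysed afresh.

My doubt rests on half-remembered software behaviour, but it affects all forty entries together and takes minutes to remove. There is enough risk that a blank means "never tested" that I won't enter the label from the archive alone. I'll keep the archived domain annotations for consistency, run the forty sequences through TMHMM directly, and fill in the column from that result.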